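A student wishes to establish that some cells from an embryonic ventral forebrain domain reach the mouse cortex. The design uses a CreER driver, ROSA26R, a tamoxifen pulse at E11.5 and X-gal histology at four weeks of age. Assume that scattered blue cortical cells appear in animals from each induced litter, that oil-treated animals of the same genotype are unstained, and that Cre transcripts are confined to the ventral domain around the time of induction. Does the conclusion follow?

The claim here depends entirely on the presence of stain. To see why that settles things, consider how a descendant becomes blue. Cre must recombine the reporter in its ancestry, the descendant must express β-gal, and the histology must detect it. Thus, in the tissue sampled:

Expected blue cells = descendants × fraction recombined × fraction of those detected + falsely labeled cells.

A count of zero is ambiguous, since either fraction might be tiny. For a claim of absence, one examines the first fraction first, through Cre timing and efficiency, because good drivers let ROSA26R label most adult forebrain neurons. Labs obtain differing results for the second, so one would check it locally by immunostaining and compare a neuronal reporter.

A positive count behaves differently. Shrinking either fraction can hide descendants but cannot create them. Only the last term could mislead, and the oil controls and transcript pattern exclude leaky and ectopic labeling. The number of descendants must therefore exceed zero. The student should conclude, from ROSA26R alone, that the domain contributes cells to the cortex.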